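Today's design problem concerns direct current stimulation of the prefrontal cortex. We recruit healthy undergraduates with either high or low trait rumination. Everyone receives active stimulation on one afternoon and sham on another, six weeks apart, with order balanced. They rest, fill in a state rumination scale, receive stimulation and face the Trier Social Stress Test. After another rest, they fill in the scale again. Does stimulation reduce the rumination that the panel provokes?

You can only answer that if the panel provokes some on both afternoons. Measured from the opening rest, the share of high ruminators who reliably increase can go from about two in five to nearly nobody. Their hearts still race, and they still report stress and bad mood.

Perhaps a third will even end reliably lower. Is that relief? You cannot tell, because scores may have dropped before they met the panel. So ask about rumination once more, immediately before the stressor, and use both baselines.

For each, compute post minus pre, divided by SD × √(2 × (1 − r)). SD is the baseline standard deviation, r is reliability, and the denominator stays the same across visits. Above 1.96 is an increase, and below −1.96 is a decrease. Tabulate these by visit and trait group.

If both baselines give increases near the chance rate of 2.5% and no mean rise, that afternoon tells you little about prevention, however well you balanced order. This picture rests on one laboratory's volunteers, so check it in yours. Starting afresh, I would use parallel groups and stress everyone once.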